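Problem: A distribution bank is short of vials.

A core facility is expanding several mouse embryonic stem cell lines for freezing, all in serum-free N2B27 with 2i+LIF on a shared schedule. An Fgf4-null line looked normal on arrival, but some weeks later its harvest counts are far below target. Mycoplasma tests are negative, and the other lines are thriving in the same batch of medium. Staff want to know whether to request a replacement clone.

Likely cause: Extended serum-free culture in 2i+LIF can sharply reduce proliferation of Fgf4-null cells. The genotype is easily dismissed because the medium already inhibits MEK, but a replacement clone could slow in the same way.

Remedy: Restart from an early vial if possible. Plate on fibronectin in 2i+LIF supplemented with 10% fetal bovine serum, leaving the inhibitor and LIF concentrations unchanged. Take the line off the shared schedule, since recovery may be incomplete. Divide each harvest by the number seeded and let that limit the split, so that a culture that triples is split no more thinly than 1:3.

State on the distribution sheet that recipients should maintain the line with serum and withdraw it at least one day before experiments, where it could mask the cells' own signaling. Do not substitute recombinant FGF4 without testing it under MEK inhibition.

Confirmation: The effect is known only from practical observation in one parental background. Before rejecting the clone, follow cumulative doublings in sister cultures with and without serum, including an independent clone if available.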